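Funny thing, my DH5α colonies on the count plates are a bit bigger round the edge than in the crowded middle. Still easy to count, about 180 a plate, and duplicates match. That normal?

Yes, that's normal. Colonies in the crowded middle compete for nutrients, while those near the edge have more agar to themselves and grow bigger. Each still counts as one CFU, and 180 a plate with matching duplicates is comfortably within the usual 30 to 300 range, so use the counts as they are.

If you'd like a more even spread next time, turn the plate as you work the liquid outwards, stopping just short of the rim, and keep going until it has soaked in.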